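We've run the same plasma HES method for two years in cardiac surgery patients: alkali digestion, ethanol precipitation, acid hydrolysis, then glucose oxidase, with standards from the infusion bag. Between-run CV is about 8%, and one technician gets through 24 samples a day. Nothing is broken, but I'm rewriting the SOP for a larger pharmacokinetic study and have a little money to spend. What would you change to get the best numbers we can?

I would keep the extraction and add a total glucose readout, o-toluidine or anthrone, in a fume hood. An 8% CV is already adequate, so bias matters most. Glucose oxidase sees only unsubstituted glucose, and circulating starch becomes more substituted even during infusion. Bag standards can therefore understate both peak and AUC, perhaps by a fifth with tetrastarch.

Size and timing in patients are uncertain, so run about 20 hydrolysates both ways, from the end of infusion onwards. If they disagree while freshly spiked, ice-cold blank plasma agrees, report the total glucose result throughout. Never use the end-of-infusion sample as an agreement control or to rescale either assay.

Spend the rest on controls and handling:

- Freeze enough low, middle and high controls for the whole study, plus a pool of post-infusion patient plasma. Require two thirds of controls, and half at each level, to fall within 15%.

- Prepare standards in plasma from the study product and process them fully, so they share the samples' losses.

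- Buy a positive displacement pipette and good screw-cap tubes. Keep each sample in one tube, fix the hydrolysis time, and adjust final volumes by weight.

- Establish the quantification limit in postoperative plasma, including haemolysed samples, because late points determine half-life.

- Run each patient in one batch with their baseline, and reassay about 10% of samples on another day.

Hexokinase shares the substitution bias and is worthwhile only if you find interference. Outsource size exclusion chromatography only if you need molecular weights. Before locking the SOP, run 30 to 40 stored samples by the old and new procedures to keep your earlier data comparable.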